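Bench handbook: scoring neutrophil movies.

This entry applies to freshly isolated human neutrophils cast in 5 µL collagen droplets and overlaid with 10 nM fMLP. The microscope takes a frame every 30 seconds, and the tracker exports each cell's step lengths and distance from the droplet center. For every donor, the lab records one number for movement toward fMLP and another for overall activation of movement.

1. Prepare droplets with fMLP in the overlay, gel, both and neither, to distinguish direction from speed.
2. Score direction as overlay-only minus fMLP-free outward velocity (mean radial change per minute). Subtracting "both" may remove real chemotaxis, because collagen might adsorb fMLP and create a gradient.
3. Confirm inward movement in gel-only droplets, which shows that cells follow fMLP.
4. Score activation as speed in "both" minus speed in "neither", which captures stimulation.
5. Log any drift in "both" separately, because evidence for it is sparse and adsorption is unconfirmed.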